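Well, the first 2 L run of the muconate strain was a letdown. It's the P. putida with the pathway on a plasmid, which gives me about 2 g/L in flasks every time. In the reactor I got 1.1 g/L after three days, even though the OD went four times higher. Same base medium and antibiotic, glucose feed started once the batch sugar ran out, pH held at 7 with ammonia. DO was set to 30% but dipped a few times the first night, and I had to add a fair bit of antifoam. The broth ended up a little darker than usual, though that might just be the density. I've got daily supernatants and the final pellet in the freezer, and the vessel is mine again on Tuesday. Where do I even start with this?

My best bet is that oxygen ran short and catechol accumulated. Catechol 1,2-dioxygenase needs oxygen and iron to make muconate, and leftover catechol oxidises to brown products. Start by running your supernatants on HPLC for muconate, catechol and protocatechuate, and measure glucose, gluconate and 2-ketogluconate too. Compare their colour with flask supernatant, since darkness without cells isn't just density.

I'd consider these causes, in order:

1. Oxygen limitation would show as intermediates or browning from the first night. Set DO to 40%, cascade stirring and then air at 1 to 2 vvm, and have oxygen enrichment ready. Antifoam reduces oxygen transfer, so dose it sparingly.
2. Plasmid loss would show as growth continuing while production stalls, with few intermediates. Compare plasmid to chromosome ratios by qPCR in your pellet and a flask culture. Use a fresh transformant and a short seed train, and integrate the pathway if loss recurs.
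3. Iron may have run out with four times the biomass, causing catechol to build up later despite good DO. Scale up the trace elements and magnesium accordingly.
4. Overfeeding would show as residual glucose or sugar acids, with heavy ammonia use. Slow the feed to keep glucose below about 1 to 2 g/L.

If protocatechuate dominates, the decarboxylase is probably limiting. Slower feeding helps now, and coexpressing EcdB is a longer-term fix if you use AroY. Also check that your assay counts both cis,cis and cis,trans muconate, since acid and heat promote isomerisation.

If you have no results by Tuesday, use the fresh inoculum, extra trace elements, better aeration and about half the feed rate together. Time inoculation so that peak oxygen demand falls while you're there, and plate daily with and without antibiotic. Run a flask from the same seed as well: if it reaches 2 g/L, you can clear the inoculum and concentrate on the reactor.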